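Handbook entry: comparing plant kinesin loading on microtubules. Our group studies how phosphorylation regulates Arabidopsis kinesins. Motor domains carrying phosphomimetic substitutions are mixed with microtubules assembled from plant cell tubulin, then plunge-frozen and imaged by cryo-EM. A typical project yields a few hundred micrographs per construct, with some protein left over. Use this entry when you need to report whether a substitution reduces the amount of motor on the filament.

These substitutions could loosen a head's seating without detaching it. That matters because the 80 Å layer line scales roughly as f² × exp(−4π²σ²/80²), where f is occupancy and σ is root-mean-square axial displacement in ångströms. Movement of 15 Å removes about three quarters of the signal with no loss of protein. Step 4 is therefore the central measurement.

1. Image bare and saturated wild-type filaments alongside the constructs, under identical conditions. They define empty and full.

2. Look through the micrographs, noting shaggy coats, which hint at mobile heads. Set aside damaged filaments and log how often they occur.

3. Align and sum segments in real space. Do not favour those that look coated, as this inflates the answer.

4. Average each sum along its axis and scale to the tubulin wall, comparing like protofilament numbers and defocus. Integrate the density outside the wall, M, across a generous band, and calculate C = (M − M_bare)/(M_saturated − M_bare). Movement flattens peaks, whereas a wide integral retains most of the smeared mass.

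5. Sum the power spectra and compare the 80 Å line with both controls to assess order. Dividing by the 40 Å line will not turn it into a coverage measure.

6. Set the pass mark from the scatter of C in saturated replicates, and bootstrap over micrographs for error bars. The score and threshold are provisional, so check that they separate your own controls.

7. Report strong density as ordered loading if the line is strong, and as disordered loading if it is weak. Both pass, although the latter may reconstruct poorly. Suspect reduced loading only when density is low too.

8. Use the leftover protein to co-sediment conflicting or doubtful samples in the imaging buffer and nucleotide, because extremely mobile heads can vanish from averages. Include a tube without microtubules to reveal motor that pellets by itself.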